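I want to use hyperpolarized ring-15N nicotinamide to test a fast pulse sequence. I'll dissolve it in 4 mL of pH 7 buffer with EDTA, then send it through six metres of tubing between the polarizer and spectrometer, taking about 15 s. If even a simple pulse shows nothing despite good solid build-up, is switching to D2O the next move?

Best answer: Consider the field along that tubing. Spins that are long-lived in a spectrometer can relax rapidly once away from it, so polarization can vanish before any pulse is applied. Your ring nitrogen may last only a few seconds there at pH 7, possibly because of proton exchange. D2O doesn't rescue it, and a second blank might send you hunting for a nonexistent hardware fault.

Raise the pH instead. Use ordinary water with 40 mM Tris, 0.2 g/L EDTA and around 0.15 M NaOH, adjusted to 13, and make sure that the collected liquid reads 12–13. That can work without magnets along the line or protective additives. It sounds excessive for a pKa of 3.35, but the lifetime keeps climbing beyond pH 9. Even in base, D2O can reduce T1 and polarization.

People's results are mixed, so test it against your neutral shot, leaving the sample alkaline and looking near 300 ppm.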